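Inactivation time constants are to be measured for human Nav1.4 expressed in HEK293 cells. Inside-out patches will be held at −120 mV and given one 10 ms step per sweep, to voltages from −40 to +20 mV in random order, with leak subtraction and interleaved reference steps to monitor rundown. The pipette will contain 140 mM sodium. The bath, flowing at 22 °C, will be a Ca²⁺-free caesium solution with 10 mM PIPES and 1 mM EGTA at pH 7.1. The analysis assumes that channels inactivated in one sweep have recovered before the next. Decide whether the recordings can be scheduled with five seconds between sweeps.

At −120 mV and 22 °C, Nav1.4 recovers from fast inactivation with a time constant of a few milliseconds. Five seconds gives it hundreds of time constants even on a pessimistic estimate, so any carryover would have to come from a slower process.

Slow inactivation is the obvious candidate, since recovery from it can take seconds or longer. Substantial entry, though, needs prolonged depolarization or rapid trains. A single 10 ms step every five seconds leaves the patch depolarized for only 0.2% of the time, and the small fraction entering slower states has a long interval at a strongly negative potential in which to return. Ordinary leak subtraction pulses stay below the activation range and add little to that burden.

Excision deserves a thought, because sodium channel gating often drifts towards negative voltages in cell-free patches. That could reduce availability or alter the time constants as a recording ages. However, it depends on time since excision, so longer gaps would only expose each series to more of it. Holding at −120 mV provides margin, the random order keeps drift from masquerading as voltage dependence, and the interleaved reference steps will show a changing response.

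Could the solutions introduce a slowly reversing block that looks like incomplete recovery? In an inside-out patch, the bath faces the cytoplasmic side, where calcium-free caesium with EGTA at pH 7.1 is a conventional choice. PIPES buffers well at that pH, and none of the listed components is expected to act as a use-dependent blocker with recovery over seconds. The flowing bath also washes away anything released from the cell. With 140 mM sodium in the pipette and caesium inside, currents should remain inward through +20 mV, so you will not be fitting decays at the reversal potential.

None of these gives a credible route to meaningful inactivation carrying over from one sweep to the next. Schedule the recordings with five seconds between sweeps, as planned.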